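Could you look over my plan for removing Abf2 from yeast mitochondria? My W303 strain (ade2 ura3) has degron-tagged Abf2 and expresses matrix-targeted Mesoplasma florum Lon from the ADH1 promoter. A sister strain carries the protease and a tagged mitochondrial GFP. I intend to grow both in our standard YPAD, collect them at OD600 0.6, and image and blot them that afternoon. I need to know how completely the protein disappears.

A mid-log harvest from YPAD suits most yeast work, but here it will probably make good constructs look inactive. In ade2 cells, this protease gives detectable degradation only when adenine runs low and growth slows, even with the ADH1 promoter. Change both your medium and your harvest time.

1. Prepare 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L of each other standard amino acid, 76 mg/L uracil and 7.6 mg/L para-aminobenzoic acid. Do not add more adenine to keep the cells white, since 50 mg/L blocks degradation.
2. Inoculate fresh colonies into 5 mL in 50 mL tubes. Include protease-free and degron-free strains, plus an uninduced culture kept in high adenine.
3. Shake at 30°C and 180 rpm for 16–18 hours. Do not dilute back, because fresh medium restores the adenine.
4. Look for reddening, which signals adenine depletion, and confirm GFP loss in the sister strain before harvesting. Most cells should lose most of their signal. Vacuolar fluorescence in the mCherry channel can come from the pigment.
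5. Harvest all cultures together and blot for Abf2. Matched timing matters because untagged mitochondrial GFP brightens during induction. If a later target also resides outside mitochondria, blot isolated mitochondria treated with proteinase K.

The adenine requirement has no known mechanism and rests mainly on reporter imaging, so let your blot establish how much Abf2 is lost.

If you go on to study nucleoids, remember that ADH1-driven protease alters them by itself. Replace the PIM1 coding sequence with the targeted protease for gentler, less efficient depletion, and include a protease-only control, since mitochondrial DNA and Cox2 levels can change.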